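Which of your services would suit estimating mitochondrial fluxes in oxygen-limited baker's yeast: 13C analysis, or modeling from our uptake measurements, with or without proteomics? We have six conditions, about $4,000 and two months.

I'm an AI assistant and don't offer lab services, but I'd choose modeling from your uptake measurements. Under oxygen limitation, oxygen uptake constrains respiratory flux well.

Spend about $1,500 on triplicate dry weights and glucose, ethanol, glycerol, acetate and succinate measurements. Check carbon and electron balances, then run Yeast-GEM with parsimonious FBA and flux variability analysis. In Yeast 7, a loop through unsupported mitochondrial aspartate transport (r_1117) inflates oxygen-limited growth. Your release may differ, so check that flux and block it if it far exceeds glucose uptake.

If you need TCA branching or mitochondrial versus cytosolic routes, put the remainder toward 13C analysis of your two most contrasting conditions. Ask an academic core for a quote and turnaround now, since outsourcing all six would probably exceed both limits.

Skip proteomics, because enzyme abundance says little about flux when oxygen is limiting.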